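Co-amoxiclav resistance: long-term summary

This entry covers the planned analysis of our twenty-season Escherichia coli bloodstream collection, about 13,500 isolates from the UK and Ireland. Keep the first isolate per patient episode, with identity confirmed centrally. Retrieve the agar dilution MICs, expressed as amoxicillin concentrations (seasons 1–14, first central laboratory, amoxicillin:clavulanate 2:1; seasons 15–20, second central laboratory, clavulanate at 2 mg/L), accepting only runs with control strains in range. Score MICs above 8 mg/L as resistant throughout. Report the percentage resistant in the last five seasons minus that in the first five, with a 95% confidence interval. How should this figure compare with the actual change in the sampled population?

The cutoff stays constant, but the plate that decides resistance changes. At 8 mg/L amoxicillin, the 2:1 format supplies 4 mg/L clavulanate, whereas the fixed format supplies only 2 mg/L. Later isolates therefore face half as much inhibitor. Many E. coli producing TEM-1 or OXA-1 have MICs near this breakpoint, so even a one-dilution shift would reclassify a substantial group.

Clavulanate also degrades in warm agar and stored plates, so the laboratories' handling could differ. A beta-lactamase-producing control should catch serious losses, making this a smaller concern. However, passing controls cannot establish that the formats agree for borderline isolates.

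Your figure should therefore be biased upwards, exaggerating a real rise, creating a false one or masking a fall. As a rough estimate, the bias could be ten percentage points or more, and the confidence interval will not account for it. Look for a step between seasons 14 and 15, and report trends within each period separately. To estimate the true change, retest stored isolates from the first and last five seasons in one laboratory using one format.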